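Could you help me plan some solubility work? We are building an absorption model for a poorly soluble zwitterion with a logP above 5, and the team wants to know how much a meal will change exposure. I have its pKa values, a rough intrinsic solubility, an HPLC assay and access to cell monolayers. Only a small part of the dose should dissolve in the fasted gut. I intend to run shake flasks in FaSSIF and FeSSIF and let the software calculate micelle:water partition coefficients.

Run those media both with and without oleic acid and cholesterol. The standard recipes lack fatty acids, and oleic acid can roughly halve such a compound's fasted solubility while moving fed solubility either way with pH. Standard coefficients can therefore overpredict fasted exposure and understate the food effect. The evidence is narrow, so measure the direction for your compound.

1. Prepare fasted medium with 3 mM taurocholate and 0.75 mM phosphatidylcholine, and fed medium with 15 mM and 3.75 mM. For the supplemented versions, include oleic acid and cholesterol at 0.53 and 0.027 mg/mL (fasted) or 6.5 and 0.72 mg/mL (fed). Combine ethanolic stocks, evaporate, and redisperse in phosphate buffer, or acetate at pH 5.

2. Measure both fasted media at pH 6.5 and both fed media at pH 5, 6.5 and 7. Record final pH, and choose dilutions that accommodate fivefold shifts either way.

3. Use spare flasks for oleic acid alone or more pH values. Keep bile-free blanks few. If they are unquantifiable, test the model's sensitivity to your assumed intrinsic solubility.

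4. Fit S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W), where S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki their partition coefficients, B the bile salt molarity, and W 55.6 M. Fit the standard and supplemented pairs separately, starting with fasted pH 6.5 and fed pH 5. The equation has no composition term, so pooling hides the difference.

5. Inspect the residuals, especially the fasted one, and use the other pH values to locate failures.

6. Simulate both prandial states with each set. Provisionally prefer the supplemented set and check it against fasted clinical exposure, or report both if you have none. Fed agreement cannot validate the coefficients when fed absorption is permeability-limited.

7. Compare monolayer permeability in fasted and fed media at matched pH, below saturation. If more micelles raise it, consider driving absorption with total concentration instead of free.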